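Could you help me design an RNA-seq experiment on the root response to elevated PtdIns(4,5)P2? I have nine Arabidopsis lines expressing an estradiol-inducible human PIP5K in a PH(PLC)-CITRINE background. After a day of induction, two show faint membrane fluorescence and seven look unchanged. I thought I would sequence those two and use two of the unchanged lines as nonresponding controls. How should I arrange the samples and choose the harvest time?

Establish the groups by lipid measurement before you sequence. In roots, PH(PLC) can stay cytosolic through a massive PtdIns(4,5)P2 rise. Your proposed controls could be strong accumulators, and the comparison would then cancel the response you want.

1. Test all nine lines and the parent, induced and mock-treated, with at least three replicates of three six-day-old seedlings.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Extract lipids, run thin-layer chromatography, and quantify by phosphorimaging.
3. Express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid. Choose lines with parent-like mock levels whose PtdInsP2 and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response.
4. Run a lipid time course and harvest at the earliest adequate rise, since root defects can appear within 12 hours.
5. Sequence replicated induced and mock roots from the chosen lines and the parent, and test for a genotype-by-treatment interaction.

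Loss of PH(FAPP1) from the plasma membrane would support kinase activity. Because the substrate falls too, some transcripts may be responding to PtdIns4P depletion.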